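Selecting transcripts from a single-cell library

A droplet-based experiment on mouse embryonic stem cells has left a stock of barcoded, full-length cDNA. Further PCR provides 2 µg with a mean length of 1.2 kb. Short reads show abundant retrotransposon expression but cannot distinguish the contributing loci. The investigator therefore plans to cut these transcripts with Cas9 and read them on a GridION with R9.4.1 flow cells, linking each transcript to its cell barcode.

Such material needs its 3′ ends blocked before cutting. Picomoles of ends approximate 3 × micrograms ÷ mean kilobases, giving 5 pmol here, against 0.2 pmol for an equal mass of 30 kb DNA. The customary phosphatase treatment spares their hydroxyls, which apparently join one adapter strand while the motor-bearing strand stays unligated. Over half the available pores may then hold adapters that deliver no insert.

Incubate the cDNA for two hours at 37 °C in 50 µL of transferase buffer containing 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂. Inactivate for 20 minutes at 75 °C and bead-purify. Next, dephosphorylate, inactivate the phosphatase and cut. Because Cas9 shields one cut end, digesting it with a thermolabile protease improves yield roughly fourfold. Inactivate the protease before dA-tailing and ligation.

Evidence is limited to abundant human repeats on R9.4.1, so inspect the first 30 minutes of sequencing. Adapter occupancy should almost disappear. If it persists, suspect incomplete blocking, whereas empty pores suggest insufficient adapted target.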